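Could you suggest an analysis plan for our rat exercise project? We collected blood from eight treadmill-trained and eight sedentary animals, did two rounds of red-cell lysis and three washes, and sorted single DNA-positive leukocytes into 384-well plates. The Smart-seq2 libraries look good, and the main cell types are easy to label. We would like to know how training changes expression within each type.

Give every well a haemoglobin score and adjust for it when you test training. Surviving red cells can be sorted unseen with a leukocyte, whose own genes get the well through quality control. With preparation like yours, some 40% of mouse leukocyte wells can contain globin, occasionally at very high levels. Support for that figure is slim, so establish the rate in your rats.

First, identify the adult alpha- and beta-globin genes in your annotation. Average their log(normalised counts per million + 1) values per well, and also divide globin counts by total counts.

Next, draw histograms of the score and each gene. Distinct peaks suggest accompanying red cells, whereas an even background shared by empty wells suggests ambient RNA. Split tiers at the troughs, or use the score itself if none appear.

Then fit expression against training plus tier, accounting for animal. Keep identifiable leukocytes with sufficient non-globin depth, because positives may be too common to discard.

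Finally, compare tier proportions across rats, plates, groups and clusters, and confirm the training effects in globin-free wells.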